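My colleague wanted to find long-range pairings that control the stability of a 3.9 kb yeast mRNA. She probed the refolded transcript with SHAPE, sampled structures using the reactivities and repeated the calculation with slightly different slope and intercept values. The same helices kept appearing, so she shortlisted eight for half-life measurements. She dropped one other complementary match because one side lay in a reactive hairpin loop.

Review: The agreement between runs does not show that the shortlist is complete. Every run inherited the same data on the main refolded form, which may lack transient or protein-assisted contacts. She should add a full-length run without SHAPE or a distance cutoff, then spread her eight tests over shared helices and those specific to each fold, ranked separately by probability. The dropped match deserves reconsideration, since reactive loops can have functional distant partners. Support for this broader search is still slim, and compensatory rescue of half-life would check any new candidate.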